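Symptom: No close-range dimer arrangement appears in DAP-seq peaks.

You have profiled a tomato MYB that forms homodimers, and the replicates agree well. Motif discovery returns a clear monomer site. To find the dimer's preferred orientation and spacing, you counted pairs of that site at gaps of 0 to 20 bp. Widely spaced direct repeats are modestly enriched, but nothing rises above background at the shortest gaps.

Possible cause: At gaps of about 0–1 bp, one half of a dimeric site can prefer entirely different bases. A search for two consensus copies can then miss even the commonest arrangement, and allowing one mismatch is unlikely to recover it.

Remedy: Mark the short gaps as unresolved. Run high-throughput SELEX with full-length protein and long random inserts. Build matrices spanning the whole dimeric site from enriched seeds and their single-mismatch neighbors. Allow several per arrangement, and do not require either half to resemble the monomer.

Scan the peaks at p = 0.00001 and divide the hits by those in shuffled peaks. If an enriched matrix has an altered half, change that half's informative bases and rescan. Matches should drop severalfold; otherwise the normal half may explain the enrichment. Confirm dimer binding by gel shift against a single-site probe.

Drastic alteration has rarely been thoroughly validated, so let your own matrices decide. If both learned halves match the monomer, your original counts should suffice.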